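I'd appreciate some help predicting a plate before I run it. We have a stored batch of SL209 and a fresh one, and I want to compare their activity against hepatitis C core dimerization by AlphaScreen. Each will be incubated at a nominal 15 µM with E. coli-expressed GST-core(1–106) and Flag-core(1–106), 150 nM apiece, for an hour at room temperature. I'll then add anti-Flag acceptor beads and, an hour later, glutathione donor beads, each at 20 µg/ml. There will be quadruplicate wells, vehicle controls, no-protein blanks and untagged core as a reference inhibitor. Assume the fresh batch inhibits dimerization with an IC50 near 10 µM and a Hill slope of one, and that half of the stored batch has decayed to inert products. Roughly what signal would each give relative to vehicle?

Let's write the remaining signal as 1/(1 + concentration/IC50). Fresh compound gives us 1/(1 + 15/10), or 0.40. The stored batch contains 7.5 µM active compound, giving 1/(1 + 7.5/10), or 0.57.

Now we ask what vehicle wells fail to cancel. SL209 could bind a tag or disturb bead capture, and untagged core would not reveal that. But we are given that it inhibits dimerization, so interference would have to be an additional effect at similar concentrations. Nothing here suggests one, and the decay products are inert.

We might also worry that bead saturation distorts the relationship between dimer and signal. Protein and bead amounts match across wells, and inhibition leaves the total amount of each tag unchanged, so competition for beads should largely cancel. With only 300 nM total protein, depletion of compound is also negligible.

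We should expect roughly 40% of vehicle signal for fresh SL209 and 57% for stored, after subtracting no-protein blanks and taking 15 µM on the same volume basis as the IC50. That is about 60% versus 43% inhibition, so losing half the compound raises the signal only about 1.4-fold.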